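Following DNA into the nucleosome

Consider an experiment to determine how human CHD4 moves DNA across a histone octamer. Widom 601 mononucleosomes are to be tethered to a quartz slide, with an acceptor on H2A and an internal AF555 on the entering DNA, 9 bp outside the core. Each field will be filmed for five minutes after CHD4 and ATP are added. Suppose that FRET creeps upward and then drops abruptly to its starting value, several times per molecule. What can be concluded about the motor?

The pattern suggests advance and reversal, but CHD4 produces it on these nucleosomes even without ATP. Binding alone gives a gradual rise about half as large, and roughly two thirds of rises end in a reset with or without ATP. In addition, nucleosomes with this entry dye slide less completely than unlabelled ones, although they do still slide. Results vary between laboratories, so measure both effects on the construct in hand.

First, prepare matched nucleosomes with and without the entry dye. Remodel them side by side, separate the products on a native gel and detect both with the same stain. A reproducible reduction in sliding indicates that the label interferes. It does not explain the resets, which might be failed attempts at entry but could also reflect enzyme dissociation or relaxation of strained DNA.

Second, whatever the gel shows, record FRET with CHD4 alone, with CHD4 and the non-hydrolysable analogue AMP-PNP, and with CHD4 and ATP. The interpretation depends most on this step. A steady trace from nucleosomes without enzyme is no substitute, since it leaves out binding.

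Third, measure the rise from the starting value in each condition, and calculate against each control:

Extra rise = rise with ATP − rise in the control

Only the rise that exceeds both controls belongs to hydrolysis.

Fourth, to follow productive sliding, place the dye on an exit end with no linker DNA. Sliding lowers FRET there, while CHD4 binding leaves it unchanged. A dye at the end of a 9 bp linker still shows binding-induced rises and resets. The exit construct reports DNA leaving the core, so questions about entry still need entry measurements.

If the labelled particles slide normally and their FRET changes require hydrolysis, read those changes as motor-driven movement. Until then, report the extra rise and leave resets out of any claim about reversal or distance travelled.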